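What does a model do when it can only count to one? Geneticists date a population's spread from a peak in the distribution of DNA differences. Given two peaks, their single-expansion model follows the larger and may still pass its test, so sites with one history receive very different dates. An error in the assumed structure emerges looking like a finding.

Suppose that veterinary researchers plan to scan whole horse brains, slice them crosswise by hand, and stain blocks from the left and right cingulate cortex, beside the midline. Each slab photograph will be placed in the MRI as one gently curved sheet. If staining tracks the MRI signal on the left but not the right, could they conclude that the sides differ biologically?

Their software also counts only to one. The sheet corresponds to the lone expansion, and the hemispheres to the two peaks. In humans, the hemispheres probably slide front to back during cutting. If that happens in horses, the sheet could follow one side and misplace the other, manufacturing an asymmetry.

A single slice may occupy different scan depths on each side, so the researchers should register it twice, with a 3D mask for each hemisphere. Both fits should end by adjusting sparse sideways and depth displacements together, allowing at least the 6.5 mm that human slabs can need. They should then blend the mappings, verify them against independent landmarks, and see whether the asymmetry survives.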